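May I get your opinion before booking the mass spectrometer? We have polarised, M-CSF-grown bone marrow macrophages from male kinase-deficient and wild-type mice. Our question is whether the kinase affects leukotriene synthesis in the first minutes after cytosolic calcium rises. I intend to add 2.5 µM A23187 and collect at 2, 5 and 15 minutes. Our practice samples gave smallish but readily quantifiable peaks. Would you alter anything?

Hastily chasing bigger peaks would give you hours of accumulated products and lose the early calcium response. Ionophore's weakness in these cells matters when surveying overall COX and LOX capacity, where filtered Staphylococcus aureus-conditioned medium (1%, 3 hours) is the better default, subject to a local check because findings vary.

You are asking about rapid calcium-driven synthesis itself, so keep A23187. Pair each time point with solvent wells, quench in ice-cold methanol containing deuterated standards, and normalise to protein. Verify a rise over solvent, then compare the genotypes' time courses.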